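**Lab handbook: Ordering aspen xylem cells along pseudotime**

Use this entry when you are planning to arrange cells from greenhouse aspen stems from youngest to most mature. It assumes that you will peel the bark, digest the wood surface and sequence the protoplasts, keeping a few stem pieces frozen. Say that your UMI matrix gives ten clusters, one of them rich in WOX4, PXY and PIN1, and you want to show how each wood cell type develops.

1. **Examine that cluster before making it the root.** In poplar wood, an apparent early cluster may be ray parenchyma, and starting there can reverse the ray lineage. The few reports differ from lab to lab, so let your own preparation decide.

2. **Score photosynthesis, meristem-initiation and ANT expression against the other clusters.** This is the key decision. With only photosynthesis elevated, write "putative ray" and root elsewhere. With meristem genes elevated and photosynthesis low, keep a candidate origin even if ANT is missing, since peeled wood can carry few initials. Otherwise, subcluster and wait for references containing cambium before adding arrows.

3. **Microdissect the frozen stems if possible.** Anatomy supplies labels that are independent of markers, though not demonstrably better. Dehydrate 16-micrometer cryosections in 99.5% ethanol. Take fibers from transverse sections, and pitted vessels and central rays from tangential sections, where they are recognizable. Collect one type per slide within 30 minutes to protect purity and RNA.

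4. **Sequence amplified mRNA in triplicate for each type.** Gather about 1.6 square millimeters per replicate. Book extra time, because rays take around six times as long.

5. **Correlate every cell with every reference.** Use Pearson correlation of UMI counts against mean TPM, so that the whole transcriptome contributes.

6. **Count shared upregulated genes as a second measure.** Test each cluster against all other cells and each reference against both others. Keep genes with adjusted P below 0.05, enrichment of twofold or more and reference mean TPM above 4. Name clusters where counts and correlations concur.

7. **Confirm that the names make sense.** Look for photosynthesis genes in rays, the most abundant expansin in vessels, and secondary-wall genes, especially monolignol genes, in fibers. Rays express monolignol genes moderately, so those alone don't establish a fiber.

8. **Set the proposed direction last, since it depends on the labels.** Look for distinct ray and fusiform origins where meristem-initiation genes peak. Cellulose and hemicellulose genes should increase toward fibers and vessels. Compare with expression across serial sections, then run pseudotime from the supported origins.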